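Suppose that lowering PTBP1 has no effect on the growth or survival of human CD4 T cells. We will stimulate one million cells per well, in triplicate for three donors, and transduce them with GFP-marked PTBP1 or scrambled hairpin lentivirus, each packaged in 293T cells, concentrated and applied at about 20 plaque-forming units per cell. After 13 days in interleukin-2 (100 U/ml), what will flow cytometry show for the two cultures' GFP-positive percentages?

A lentiviral vector integrates into the host genome, so a transduced T cell passes the GFP marker and hairpin to its daughters. The vector does not spread through the culture. After expression has settled, within roughly three or four days, the GFP-positive percentage therefore changes mainly if marked cells multiply or survive differently from their unmarked neighbours.

The starting percentage depends on the effective dose. These vectors do not actually form plaques, so the stated dose is best read as about 20 infectious units per cell. Primary T cells are harder to transduce than the cell lines usually used for titration, and even this dose need not mark them all. However, both viruses are made the same way and applied at the same dose to the same donors' stimulated cells, so they should mark similar fractions.

Since lowering PTBP1 is assumed to affect neither growth nor survival, the knockdown cells will keep pace during expansion in interleukin-2, just as the scrambled-hairpin cells do. Any modest burden from GFP or hairpin expression, or silencing of the vector, should be shared by both cultures.

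At day 13, flow cytometry will show about the same GFP-positive percentage in the PTBP1 and scrambled cultures, each close to its early value. The absolute level may vary among donors, and small differences between virus preparations may persist, but there will be no selective loss of GFP-positive cells from the PTBP1 culture.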